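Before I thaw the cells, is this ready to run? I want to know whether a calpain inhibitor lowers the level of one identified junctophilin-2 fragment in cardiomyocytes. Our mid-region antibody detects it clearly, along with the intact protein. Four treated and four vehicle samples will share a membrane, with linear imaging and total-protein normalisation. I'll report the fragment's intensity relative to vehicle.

A parent and its fragment on one blot always make me ask what is being divided by what. An antibody can detect the two very unequally, even when both contain its epitope. A figure such as “percentage cleaved” can therefore mislead unless checked against an independent measurement, such as protein staining.

That error requires a comparison between different forms. Your numerator and denominator are the same fragment. The antibody may well under-detect it, but will do so in both groups, and the factor cancels.

Go ahead as planned. Divide each normalised fragment intensity by the vehicle mean, and report the fold change with its uncertainty.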